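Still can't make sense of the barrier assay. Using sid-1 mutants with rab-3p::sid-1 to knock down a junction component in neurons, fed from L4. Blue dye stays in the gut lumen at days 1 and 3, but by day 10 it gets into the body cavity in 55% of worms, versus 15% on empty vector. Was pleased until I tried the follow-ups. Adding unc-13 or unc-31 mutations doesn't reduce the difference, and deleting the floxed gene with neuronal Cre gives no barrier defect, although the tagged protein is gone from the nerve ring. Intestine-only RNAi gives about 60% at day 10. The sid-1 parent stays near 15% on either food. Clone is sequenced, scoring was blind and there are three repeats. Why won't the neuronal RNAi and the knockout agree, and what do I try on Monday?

Your neuronal RNAi is probably leaking into the intestine, where rab-3 transgenes can turn on from about day 5 of adulthood. That fits the late defect, the intestine-only result, the negative knockout and the independence from unc-13 and unc-31. The resistant parent only shows that the effect needs the transgene. Onset varies between constructs, so check yours.

1. On Monday, start crossing your tagged allele into the RNAi strain and its parent, then compare gut signal on RNAi and vector at days 3, 5 and 10, especially posteriorly. Loss only with the transgene confirms leakage.
2. For a quicker answer, feed act-5 or elt-2 RNAi from L1, alongside N2 and the sid-1 parent. Arrest or sickness in your strain but not the parent indicates gut RNAi, though a negative won't exclude leakage with age.
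3. If gut protein persists, try a nonoverlapping clone for off-target effects, then adult neuronal auxin degradation to test whether the knockout compensated developmentally.

For now, trust the knockout.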